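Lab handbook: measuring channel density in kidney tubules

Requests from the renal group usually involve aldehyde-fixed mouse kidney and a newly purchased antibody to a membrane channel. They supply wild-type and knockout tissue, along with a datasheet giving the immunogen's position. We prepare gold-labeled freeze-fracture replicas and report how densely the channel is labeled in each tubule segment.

Searching only the face predicted by the datasheet can make an abundant channel seem absent.

1. Examine both faces, because immunogens can mislead. K57/1, raised against an extracellular Kv4.2 loop, labels the cytoplasmic leaflet (P-face) in aldehyde-fixed rodent brain. Whether other antibodies do this is unknown.
2. Process knockout tissue and an antibody to an intracellular region alongside. Unexpected labeling is credible when it requires the protein and matches that antibody.
3. Confirm with peroxidase in permeabilized sections, which have different artifacts.
4. Count the validated face, since it holds the signal.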